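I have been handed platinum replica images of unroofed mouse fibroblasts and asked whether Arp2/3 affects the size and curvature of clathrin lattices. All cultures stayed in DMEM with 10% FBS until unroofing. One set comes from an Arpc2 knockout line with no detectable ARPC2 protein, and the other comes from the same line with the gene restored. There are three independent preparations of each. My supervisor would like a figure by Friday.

These images arise when a brief sonication removes the top of a cell and leaves its attached membrane to be fixed, dried and coated with platinum. Each replica records the lattices and actin present at that moment. To learn about Arp2/3, I need the groups to have really differed in its activity.

That would worry me if the cells had received CK-666 in this medium. Abundant branched actin survives the drug in 2–10% serum, perhaps because serum inactivates the compound or stimulates the complex. I would then want overnight culture and treatment in 0.1% serum, with a starved vehicle group.

But these cells lack an essential subunit. There is no drug to inactivate and no functional complex to stimulate. Starving them would only add another influence on lattice size, so I will analyze the images as they are.

1. I will have the filenames coded so that I score without knowing the genotype.
2. I will exclude torn or obscured membranes by one rule and measure the usable area of each remaining cell.
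3. I will note branched actin beside lattices as ordinary confirmation of the phenotype, expecting unbranched filaments in both groups.
4. I will classify every lattice as flat, domed or spherical and trace its projected area.
5. For each cell, I will calculate lattices per unit area, the fraction in each class and the median flat lattice area.
6. I will average those values within each preparation and compare knockout with rescue, since lattices from one cell are not independent replicates.
7. I will plot cells, preparation means and the differences with confidence intervals.

I can read a difference as a consequence of losing Arp2/3, although lasting loss may act indirectly. With three preparations, a wide interval would leave small effects unresolved. Nothing about the medium calls for new cultures before Friday.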